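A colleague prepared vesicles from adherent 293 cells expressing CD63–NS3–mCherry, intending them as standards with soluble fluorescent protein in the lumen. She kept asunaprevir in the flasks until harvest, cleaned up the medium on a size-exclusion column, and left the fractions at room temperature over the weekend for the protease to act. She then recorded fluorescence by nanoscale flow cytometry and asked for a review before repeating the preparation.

The asunaprevir was present right up to harvest, so her mCherry is probably still anchored, which fluorescence alone cannot reveal. Cleavage effectively ends at isolation, and neither a weekend on the bench nor one at 37°C restores it. She should repeat the culture drug-free, since the protease apparently works slowly enough to let some cargo load and then detach. She should purify cold and skip the wait. Because this is unverified for mCherry, she should blot both batches at equal particle numbers and look for more free protein in the new one.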